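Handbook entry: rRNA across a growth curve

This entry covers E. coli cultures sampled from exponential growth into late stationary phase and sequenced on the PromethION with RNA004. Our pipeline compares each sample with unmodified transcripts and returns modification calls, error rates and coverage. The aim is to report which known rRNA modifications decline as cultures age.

1. Process exponential wild type identically and list the known sites called, because only these can meaningfully disappear.
2. Assess sites individually, because identical modifications can behave differently. RNA002 with ELIGOS normally finds m6A2030 yet misses m6A1618.
3. Check your list in replicates. That older pattern may not transfer to RNA004, and findings differ among labs.
4. Mark later absences as candidate reductions only at listed, well-covered sites. Mark other absences undetermined, since counting them would turn blind spots into losses.
5. Confirm candidates with a site-specific assay, because error rates are only semiquantitative.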